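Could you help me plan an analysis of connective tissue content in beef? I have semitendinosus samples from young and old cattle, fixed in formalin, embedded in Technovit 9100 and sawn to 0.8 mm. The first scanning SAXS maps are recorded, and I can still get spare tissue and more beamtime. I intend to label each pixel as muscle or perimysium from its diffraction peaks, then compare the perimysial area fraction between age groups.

Your area fractions depend on whether those labels work after embedding. In Technovit 9100, collagen D-period peaks can disappear completely, while the muscle peaks persist at about 1.4 times native q. A classifier built on native peaks could report no perimysium and miss the muscle too. Collagen's toughness is no guide, nor is ethanol treatment alone, which tends to spare collagen peaks and erase muscle peaks.

1. With your next sampling, measure unprocessed tissue, since even that can lack muscle peaks. Also withdraw a matching piece just before embedding, to locate any loss.
2. Before labelling anything, sum meridional profiles over perimysium identified under the microscope. Look for orders at q = 2πn/D, with D around 64–67 nm. If there are none, drop collagen peaks from the classifier. Their absence does not mean the collagen is gone.
3. Divide the reference (1,0) and (1,1) muscle positions by 0.7. Typical starts are about 0.25 and 0.43 nm⁻¹.
4. Refine these on summed equatorial sectors. Then fit two Gaussians plus background in each pixel, leaving position and width bounds generous because the peaks broaden.
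5. Accept the muscle label where the positions have a ratio near √3 and the scattering is perpendicular to the fibres. Report any spacings, d = 2π/q, as altered by processing.
6. If collagen orders do survive, fit the fifth and sixth, because the third can overlap muscle peaks. An elevated sixth-to-fifth intensity ratio suggests dehydration.
7. Otherwise, outline perimysium on a stained neighbouring section, register it to the scan, and divide its area by total tissue area. Do not count every pixel without muscle peaks, since fat and cracks would qualify.

These expectations rest on little material, so confirm them on one of your 0.8 mm slices before processing both age groups. If you later want the collagen period, keep some tissue in formalin alone.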